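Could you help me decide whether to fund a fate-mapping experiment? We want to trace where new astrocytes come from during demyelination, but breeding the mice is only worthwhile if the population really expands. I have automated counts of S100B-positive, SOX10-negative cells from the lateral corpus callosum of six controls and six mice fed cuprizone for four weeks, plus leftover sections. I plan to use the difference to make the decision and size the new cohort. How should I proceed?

Establish what that difference measures before putting it into a power calculation. Laterally, S100B can leave out something like a third of astrocytes, even in healthy mice. Existing cells switching it on would look like the new cells you hope to trace, while expansion of an S100B-negative population would be invisible.

Start by staining leftovers from both groups for GFAP, S100B, SOX10 and DAPI at a matched lateral position. Take all SOX10-negative cells carrying either astrocyte marker as your denominator, and calculate the fraction each marker labels in each group. These fractions are optimistic, since cells with neither are omitted. You want a marker whose fraction stays high on both diets, and in demyelinated lateral callosum GFAP is the better starting choice.

Next, recount with that marker. For GFAP, examine a three-dimensional shell around each nucleus, accept only signal belonging to that cell's body or processes, and check against blinded hand counts.

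Reactivity also makes more cells detectable by GFAP, so confirm any increase with locally validated ALDH1L1. If it holds, use the revised difference and between-mouse variation to plan the cohort.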